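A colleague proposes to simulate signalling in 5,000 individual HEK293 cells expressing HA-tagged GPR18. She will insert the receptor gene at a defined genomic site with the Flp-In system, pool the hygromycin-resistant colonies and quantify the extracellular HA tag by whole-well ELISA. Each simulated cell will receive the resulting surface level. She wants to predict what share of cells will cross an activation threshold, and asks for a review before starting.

Most people would start with that average, since the cells share an integration site. But HEK293 Flp-In pools vary widely in GPR18 level and include cells with none detectable. Her simulation would credit too many cells with receptor and give the highest expressers too little.

She should stain chilled live cells for HA alongside untransfected parental cells, and run both through a flow cytometer. The parental cells set the detection threshold. One tight positive peak justifies her average, while signal near background throughout calls for better detection. If the spread is broad or includes negatives, the first thing to try is modelling it. Subtract background, set values below zero to zero, divide by the mean and draw each simulated cell's relative level from those values.

"How much can I trust that, and what if the predictions still miss?" she asks.

It captures the measured spread, but doesn't guarantee that receptor level predicts response. If predictions miss, co-stain receptor and a signalling readout, and analyse positive and negative cells separately.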